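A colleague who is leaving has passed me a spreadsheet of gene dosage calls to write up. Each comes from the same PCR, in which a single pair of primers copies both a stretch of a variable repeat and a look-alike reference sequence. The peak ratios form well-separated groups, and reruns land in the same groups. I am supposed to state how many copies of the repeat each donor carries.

Those reruns only tell me that the assay is precise. If one copy has a variant where a primer binds, it may never amplify, and that donor will sit neatly one group too low on every run. So I will head the column "Copies detected by single-locus paralog ratio test", keep the observed integers, and note that they are unconfirmed and may undercount, usually by one. A four means probably four, possibly five. I will remove that caveat once assays at separate sites in the repeat agree, checking the tidy samples too.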